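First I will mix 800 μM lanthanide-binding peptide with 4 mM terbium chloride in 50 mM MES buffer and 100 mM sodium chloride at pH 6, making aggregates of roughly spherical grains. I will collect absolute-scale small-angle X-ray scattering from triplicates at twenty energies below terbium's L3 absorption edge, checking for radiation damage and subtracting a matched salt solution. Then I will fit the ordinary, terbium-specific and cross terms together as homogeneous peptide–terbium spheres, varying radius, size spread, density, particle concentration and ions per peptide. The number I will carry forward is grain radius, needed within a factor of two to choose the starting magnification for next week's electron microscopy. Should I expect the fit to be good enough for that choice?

A factor of two is a generous tolerance, so what could move the radius that far? Terbium provides the resonant signal, but it also absorbs and fluoresces. At 4 mM it amounts to about 0.6 grams per liter, adding only around a percent to the water's absorption, and staying below the edge largely avoids fluorescence. Binding depletes free terbium, so the salt blank may be slightly mismatched, but dissolved ions contribute an almost flat background. MES binds lanthanides weakly, and pH 6 keeps terbium hydroxide from forming competing particles.

Does the fit have too much freedom? Density, particle concentration and ions per peptide can trade against one another because they all affect intensity, especially if the terbium-specific term is weak. Radius, however, sets where the curve bends along the scattering-vector axis. Doubling it moves that bend to half the value, which no rescaling of intensity can imitate. Those other parameters could be poorly determined while the radius remains useful.

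What about terbium's role in sticking the grains together? Aggregation adds intensity at the smallest angles and interference between neighbors, which independent spheres will not capture. Still, touching grains are spaced about one diameter apart, so that interference reflects much the same length scale. Uneven interiors and a spread of sizes also blur the curve and favor larger grains, but size spread is being fitted. For roughly spherical grains, I would expect errors of tens of percent.

Could twenty exposures change the material being measured? They could, but damage is being checked, and triplicates will show inconsistent preparation. Even if the radius ended up 50% too high, grains expected to span sixty pixels in the microscope would span forty and remain easy to find.

Yes, I would expect the fit to be good enough, and I am fairly confident because the choice needs only the approximate length scale. Go ahead as planned and use the fitted radius to set your starting magnification.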